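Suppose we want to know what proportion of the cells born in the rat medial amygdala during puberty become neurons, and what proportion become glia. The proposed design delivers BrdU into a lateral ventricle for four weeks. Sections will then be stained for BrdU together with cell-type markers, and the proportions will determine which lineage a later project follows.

Cell-fate proportions require enough labeled cells to classify. In rats, ventricular BrdU labels plenty near the ventricles but few or none in lateral regions, even over four pubertal weeks. This design would therefore leave almost nothing to score, and could wrongly suggest that the amygdala adds no cells. Systemic BrdU is workable in this nucleus. Usual practice is 50–200 mg/kg intraperitoneally each day of the labeling window, at the lowest dose giving reliable counts without impairing growth. Inject every animal this way, and choose the lineage from those sections.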